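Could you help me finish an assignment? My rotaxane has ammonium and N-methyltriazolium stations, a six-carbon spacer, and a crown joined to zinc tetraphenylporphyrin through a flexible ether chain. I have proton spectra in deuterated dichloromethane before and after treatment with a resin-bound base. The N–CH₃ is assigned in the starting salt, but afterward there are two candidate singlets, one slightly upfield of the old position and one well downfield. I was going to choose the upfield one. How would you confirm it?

Start with the downfield candidate, especially if it lies about 0.6 ppm from the original peak. Your choice would suit a shuttle without a porphyrin. Your starting dication, however, is probably curled up, with the porphyrin already shielding the free triazolium. The incoming crown disturbs this arrangement, so the methyl ends up less shielded overall.

First, settle the assignment by HMBC. The true N–CH₃ should correlate with a triazolium ring carbon.

Second, verify shuttling without using that singlet. You want downfield moves of roughly 1.5 ppm for the triazolium C–H and 0.7 ppm for the CH₂ beside it, together with an upfield move of roughly 1.2 ppm for the methylenes around the ammonium site.

Third, treat a porphyrin-free version with the same resin in the same solvent. Its methyl should travel upfield, which would tie the reversal to your pendant group.

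Do not reject the downfield peak merely because the distance differs somewhat. Few architectures have been examined, and the sign is better established than either the size or the folding explanation.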